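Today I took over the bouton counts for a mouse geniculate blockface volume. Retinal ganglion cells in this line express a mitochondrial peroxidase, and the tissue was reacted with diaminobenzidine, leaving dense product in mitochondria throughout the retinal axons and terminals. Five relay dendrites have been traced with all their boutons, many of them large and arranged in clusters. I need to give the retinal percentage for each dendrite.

Could interneuron dendritic terminals creep into this count? That happens when retinal identity is inferred from size and pale mitochondria, which those terminals can share. Labs disagree on how much, so in unlabeled tissue I would check for incoming synapses and interneuron parents. Here, though, identity comes from a label made by ganglion cells, and geniculate interneurons don't carry it. That extra screening is unnecessary. I'll read the reaction product through consecutive sections as usual, divide labeled boutons by all boutons on each dendrite, and report the five percentages.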